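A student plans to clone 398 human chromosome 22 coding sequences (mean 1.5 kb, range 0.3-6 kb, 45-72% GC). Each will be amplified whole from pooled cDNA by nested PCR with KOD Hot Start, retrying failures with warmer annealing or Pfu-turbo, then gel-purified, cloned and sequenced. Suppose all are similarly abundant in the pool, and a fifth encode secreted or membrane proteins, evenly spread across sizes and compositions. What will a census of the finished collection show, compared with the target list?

With abundance equal, I need to ask which steps treat these sequences differently. I start with copying. Reverse transcriptase can stall in structured RNA, and long messages are less often copied whole. In PCR, very GC-rich stretches melt incompletely and refold, while long products lose out to short misprimed ones. Would the retries erase this? Warmer annealing improves specificity but does little to open the template, and Pfu-turbo also struggles with long or GC-rich targets. Nesting cannot rescue a molecule that was never completed. With targets reaching 6 kb and 72% GC, I expect substantial losses at the extremes.

Next I consider the handling. Ultraviolet light during band excision damages longer fragments more often, and ligation and transformation favour small inserts. Longer clones also carry more copying errors, so more fail sequencing. At equal error rates, a 6 kb insert has four times the mutations of an average one. Each effect may be modest, but together they reinforce the length bias.

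Finally, the bacteria are not inert, since leaky expression of hydrophobic proteins can harm them. To shift the census appreciably, though, that would have to eliminate many genes in both orientations. In an ordinary cloning vector without deliberate expression, I expect only occasional losses. The secreted and membrane genes also share the other genes' sizes and compositions, so PCR has no reason to exclude them.

I therefore expect an incomplete collection that is shorter and somewhat less GC-rich than the target list, with the clearest gaps above roughly 3 to 4 kb and 65% GC. Secreted and membrane proteins should remain near a fifth. I would report recovery by length and GC class, and pursue the missing genes with betaine or DMSO, overlapping fragments or synthesis, using blue light for band excision.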